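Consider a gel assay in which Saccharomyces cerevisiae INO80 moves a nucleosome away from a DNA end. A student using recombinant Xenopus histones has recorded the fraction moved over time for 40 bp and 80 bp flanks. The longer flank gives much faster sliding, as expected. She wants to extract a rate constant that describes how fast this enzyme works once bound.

With saturating enzyme in excess, every nucleosome starts bound. If one step limits sliding, the fraction moved, y, approaches its plateau p according to dy/dt = k(p − y). Integrating from y0 gives y = p + (y0 − p)exp(−kt).

The fitted k belongs to the enzyme and substrate together. Because flank length and histone source act roughly independently, write k = k0 × F × H, where k0 is a reference rate and F and H are their respective factors.

Her control measures k80/k40 = F80/F40. H cancels, so normal flank dependence says nothing about whether the histones are suitable.

To expose H, hold the DNA fixed and change the histones. Frog H2A–H2B and frog H3 each cost yeast INO80 about sevenfold. These costs multiply, so expect her rate to be forty- to fiftyfold low, and replacing only one to fall short.

She should therefore assemble yeast H2A, H2B and H3 with Xenopus H4, whose effect is within twofold. She can then fit both substrates at 40 nM enzyme and 10 nM nucleosomes, cooling to 10°C to capture the rise, and report the yeast value.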